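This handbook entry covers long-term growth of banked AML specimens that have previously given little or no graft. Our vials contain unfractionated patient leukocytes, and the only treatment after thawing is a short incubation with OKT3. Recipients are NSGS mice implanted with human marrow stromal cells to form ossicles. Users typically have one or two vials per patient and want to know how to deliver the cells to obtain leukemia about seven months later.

1. Allow ossicles 4–8 weeks to develop, so that the niche is established.
2. Incubate cells with 1 µg OKT3 per million for 15–30 minutes to coat T cells. Do not wash.
3. **Inject 0.4–1.0 million cells intravenously.** They reach ossicles without irradiation and engraft about as well as locally placed cells. Injection into ossicle or bone can let T cells escape OKT3 control, causing graft-versus-host disease before weak AML takes hold. If local delivery is essential, physically deplete T cells first.
4. Include mice without ossicles to measure the niche's contribution.
5. Monitor weight and condition, and stain blood monthly. Score human CD45-positive cells bearing CD33, CD34 or CD14 as engraftment, and those bearing CD3 as T-cell expansion, each at 1% or more. Expansion requires closer welfare checks.
6. Harvest around week 30, or at humane endpoints. Examine each ossicle apart from marrow, because weak grafts concentrate there, and confirm patient mutations in sorted blasts.

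Evidence is limited and varies between laboratories, so verify T-cell control in a small cohort using a poorly engrafting specimen.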